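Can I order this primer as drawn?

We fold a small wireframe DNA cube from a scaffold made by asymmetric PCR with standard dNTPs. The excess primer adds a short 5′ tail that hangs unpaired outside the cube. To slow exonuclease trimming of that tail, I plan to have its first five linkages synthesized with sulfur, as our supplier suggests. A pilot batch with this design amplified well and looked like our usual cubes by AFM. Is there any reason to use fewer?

Best answer: No, order it with all five. Phosphorothioates cause assembly trouble when they are spread heavily through the scaffold that staples must bind. That is why scaffolds made with α-thio-dNTPs for serum use are held to about 15–20%, even though PCR tolerates more. Your reaction uses standard nucleotides, and the modified linkages all sit in an unpaired tail, so the part that folds is ordinary DNA. Keep your normal annealing conditions and quality checks. Just remember that end protection will not shield the rest of the cube from endonucleases.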